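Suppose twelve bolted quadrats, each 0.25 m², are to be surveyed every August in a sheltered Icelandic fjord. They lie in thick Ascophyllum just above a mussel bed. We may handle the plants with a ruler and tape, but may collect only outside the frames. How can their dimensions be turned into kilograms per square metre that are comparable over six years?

Start by treating a gathered plant as a bundle of length L and maximum circumference C. Its cross-section is proportional to C², so its volume, and roughly its mass, scales with LC². For harvested plants this is the better predictor.

On the shore, however, the tape measures everything it encloses. Field experience suggests that mussels raise C, probably by adding bulk and tying shoots together. Call the unknown fractional excess e. The observed predictor is then LC²(1 + e)², which is 21% too high if e is 0.1.

Now compare two Augusts. If mass is proportional to the predictor, the apparent ratio of masses is the true ratio multiplied by [(1 + e₂)/(1 + e₁)]². A constant excess would cancel, but settlement varies between years, so an unchanged plant could seem to grow and shrink. Pulling heavily fouled shoots apart to reduce e risks breaking them, which changes the very mass being followed.

We therefore want a dimension that can be reached with little disturbance. One workable choice is B, the circumference around all shoots 2–3 cm above the holdfast. How much of the error it escapes is unproven, and LB gives roughly double the log-scale scatter of LC² in harvested plants. We accept that cost to have a measurement we can keep taking.

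For plants over 10 cm, record B at a fixed height and tension, L from holdfast to longest tip, and any fouling. Record only L for plants of 2–10 cm, and count the rest.

Geometry does not supply the coefficients, so measure, harvest, clean and weigh plants outside the frames. Fit ln M = a + b ln(LB), with a separate regression on ln L for the 2–10 cm class. Simple exponentiation underestimates mean mass, so for roughly normal residuals of variance s², predict M = exp(a + b ln(LB) + s²/2), and correct the small class likewise. Sum the masses in kilograms and divide by 0.25 m².

Since any August might follow heavy settlement, record L and B in all six years, adding C only while the shoots separate unharmed.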